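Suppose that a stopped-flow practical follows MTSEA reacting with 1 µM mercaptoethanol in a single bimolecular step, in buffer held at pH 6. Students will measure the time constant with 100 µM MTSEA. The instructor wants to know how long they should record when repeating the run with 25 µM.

Scale the recording time inversely with concentration. Excess reagent keeps its concentration C effectively constant, so thiol S obeys dS/dt = −kCS. Integration gives S = S₀exp(−kCt), and hence τ = 1/(kC).

A preceding binding or exposure step could add a floor, giving τ = τmin + b/C. That possibility is why a channel pore warrants a trial dilution before rates are predicted. Here a small, free thiol reacts in one step at constant pH, so there is no such term. Quartering C quadruples τ. Record four times as long.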